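A hasty reader would take the brightest marker staining to identify the best lung organoid culture. Yet withdrawing growth signals while adding a differentiation drug, which gives strong markers, can leave unhealthy clumps that resist separation into living cells. Nobody knows why. Giving the drug in full growth medium is gentler and provides usable cells.

The general point is that the most forceful treatment need not deliver the most of what the next step requires.

**Exercise**

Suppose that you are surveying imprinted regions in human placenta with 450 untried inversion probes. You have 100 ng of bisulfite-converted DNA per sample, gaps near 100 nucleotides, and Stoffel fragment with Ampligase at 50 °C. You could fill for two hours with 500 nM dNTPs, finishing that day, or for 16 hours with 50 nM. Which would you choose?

**Solution**

The first schedule pushes harder to save time, assuming that faster synthesis means more usable product. Abundant nucleotide is the counterpart of the harsh medium, and correctly filled circles are the living cells. Library concentration, like staining, could reassure you falsely, because empty circles amplify too. You could sequence a plentiful library and learn little about imprinting.

The organoids cannot supply a mechanism or a dose. It is a particular finding about this capture that 500 nM can give almost no inserts, and that short fills do worse than long ones.

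Choose 16 hours at 50 nM, although that looks starved beside the polymerase's Km. Because experience varies between laboratories, first sequence overnight fills at 5, 50 and 500 nM. Keep the conditions with high insert fractions and pick whichever covers most targets. Allow for losing about half the panel.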